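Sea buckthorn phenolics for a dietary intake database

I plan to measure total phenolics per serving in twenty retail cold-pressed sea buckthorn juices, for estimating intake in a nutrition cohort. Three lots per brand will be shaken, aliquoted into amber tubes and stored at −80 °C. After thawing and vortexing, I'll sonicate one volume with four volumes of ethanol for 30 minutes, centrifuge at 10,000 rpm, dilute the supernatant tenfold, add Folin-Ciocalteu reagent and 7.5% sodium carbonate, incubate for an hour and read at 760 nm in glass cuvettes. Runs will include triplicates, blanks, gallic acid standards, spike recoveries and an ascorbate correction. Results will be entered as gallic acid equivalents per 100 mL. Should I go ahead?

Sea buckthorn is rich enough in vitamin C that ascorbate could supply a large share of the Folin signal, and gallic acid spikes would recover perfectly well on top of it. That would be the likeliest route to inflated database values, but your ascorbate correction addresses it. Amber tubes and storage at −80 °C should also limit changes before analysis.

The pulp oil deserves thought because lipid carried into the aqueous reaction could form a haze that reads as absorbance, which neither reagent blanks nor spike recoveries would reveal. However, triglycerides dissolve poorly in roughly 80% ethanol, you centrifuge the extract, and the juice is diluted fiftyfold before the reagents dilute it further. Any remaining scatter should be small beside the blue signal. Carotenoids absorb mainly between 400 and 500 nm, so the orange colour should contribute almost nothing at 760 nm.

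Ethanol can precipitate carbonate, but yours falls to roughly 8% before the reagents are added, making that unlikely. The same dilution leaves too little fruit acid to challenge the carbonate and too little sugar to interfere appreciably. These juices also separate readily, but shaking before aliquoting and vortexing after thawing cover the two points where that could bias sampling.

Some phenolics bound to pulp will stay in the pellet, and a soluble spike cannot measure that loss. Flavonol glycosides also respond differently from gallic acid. Reporting gallic acid equivalents acknowledges the second point, but the first leaves a gap between what you measure and what your cohort consumes. How much reactive material goes out with the pellet? If it is appreciable, your values will run low while every control looks excellent.

One might expect sonication in 80% ethanol to release nearly everything, and it took direct measurement to suggest otherwise. Sea buckthorn extracts spun before the Folin reaction can give as little as about two thirds of the signal obtained when the solids are removed afterwards. The particles probably carry compounds that still react, so filtering first is no remedy. The loss also varies too much between samples for a fixed correction. This rests on limited evidence, so your juices may lose more or less.

I would skip the centrifugation, react the well-resuspended, tenfold-diluted extract for the hour, and filter samples, standards and blanks through 0.22 µm nylon just before reading. Begin by running both orders on split extracts of a few juices, including the clearest and cloudiest, to see the size of the difference.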